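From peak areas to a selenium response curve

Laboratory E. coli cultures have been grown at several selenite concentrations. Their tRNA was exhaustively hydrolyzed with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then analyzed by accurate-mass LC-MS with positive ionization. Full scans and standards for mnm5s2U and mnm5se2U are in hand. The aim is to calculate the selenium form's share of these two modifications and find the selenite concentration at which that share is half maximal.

The telling detail is the pairing of these enzymes with sulfur- and selenium-containing uridines bearing a C5 side chain. Such residues can emerge as free nucleoside (F), a resistant dinucleotide with uridine (D), or an unidentified product 154 Da above the nucleoside (P).

Each contains one modified residue, so the balance is

N = F + D + P.

Exhaustive hydrolysis drives D down to a few percent, but apparently transfers material into P as well as F. Thus N approaches F + P, and F alone can remain too small. A nucleoside spike enters directly into F, so its recovery says nothing about this split.

Each peak area A equals an amount times its response factor r. Substitution gives

N = A(F)/r(F) + A(D)/r(D) + A(P)/r(P).

The desired share is N(Se)/[N(Se) + N(S)]. Free nucleosides give the same answer only if both modifications are released free in equal proportions, which is not established. The procedure follows from this.

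1. Locate P near m/z 458.1 for sulfur and 506.0 for selenium. Search all retention times within ±0.2, then close in on the measured masses.
2. Extract F at 304.096 and 352.041, and D at 610.121 and 658.066, respectively.
3. Authenticate the peaks through modified-base fragments, isotope envelopes and their absence when enzymes are incubated without RNA.
4. Evaluate both totals. The standards provide only r(F), so substituting it for the other factors makes the curve semiquantitative.
5. Test the balance by changing enzyme amount and duration, which should leave N unchanged. A known quantity of modified oligonucleotide is the best test of absolute recovery.
6. Fit the curve from calibrated totals, or from F if D and P are negligible. Otherwise, validate another digestion before quoting a midpoint, since a ratio of lower bounds is not itself a bound.

P is known only from limited qualitative observations, so its term cannot be replaced by a constant.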